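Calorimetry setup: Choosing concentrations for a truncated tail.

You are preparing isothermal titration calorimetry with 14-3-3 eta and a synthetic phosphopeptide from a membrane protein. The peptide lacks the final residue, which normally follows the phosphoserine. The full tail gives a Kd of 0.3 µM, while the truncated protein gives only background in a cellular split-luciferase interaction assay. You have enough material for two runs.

Most people would load everything at maximum concentration, expecting almost no affinity. That risks wasting the sample, because the luciferase signal also depends on phosphorylation, which truncation can reduce. Your peptide already carries its phosphate. Multiply the parent's Kd by about 3 to 25 and plan for 1 to 8 µM, tighter than some working native motifs. Try 50 µM binding sites and 500 µM peptide. Few tails support this estimate, so let the first run guide the second. Assess cellular phosphorylation independently on a phosphate-affinity gel.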